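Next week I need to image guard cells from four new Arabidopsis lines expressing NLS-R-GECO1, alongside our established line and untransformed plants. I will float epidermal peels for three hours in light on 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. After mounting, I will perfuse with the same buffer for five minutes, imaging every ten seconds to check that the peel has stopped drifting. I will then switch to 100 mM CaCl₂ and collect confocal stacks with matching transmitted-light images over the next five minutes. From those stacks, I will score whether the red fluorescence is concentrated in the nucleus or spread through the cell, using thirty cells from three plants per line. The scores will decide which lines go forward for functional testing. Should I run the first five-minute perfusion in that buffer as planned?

R-GECO1 is dim when calcium is low, so guard cells resting in 20 µM CaCl₂ may show little red signal during the first perfusion. If I scored those frames, I could overlook weakly expressing cells or reject a good line. But they only have to show that the peel is still, which I can judge from the cell walls. The scores come from stacks taken after 100 mM CaCl₂, which should brighten the sensor.

Could those first five minutes spoil what follows? The peels will already have spent three hours in the same buffer, so perfusion introduces no chemical change. Mounting and flow might provoke calcium transients, and 50 mM KCl depolarises the membrane, which can alter calcium responses. Both would matter for measuring a resting level or response kinetics, but neither should redistribute a protein held in the nucleus by a targeting sequence. Thirty or so frames at modest laser power should also cause little bleaching.

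The scoring does depend on misplaced sensor being visible, since a dark cytoplasmic pool would make a poorly targeted line look nuclear. However, high external calcium raises cytosolic as well as nuclear calcium, and stacks spread over five minutes give both compartments a chance to light up. That solution may also shrink the cells, but the matching transmitted-light images will show any collapse that could make cytoplasm resemble a compact nucleus.

Chloroplast fluorescence could pass for signal outside the nucleus, and the untransformed plants will show how much to discount. The established line shows what acceptable targeting looks like under identical handling. Thirty cells from three plants is reasonable for such a coarse distinction, especially with functional testing still to come.

I am confident that nothing in the first perfusion is likely to change which lines pass. A different buffer would add an ionic or osmotic shift just when I want the tissue to settle, so I will run those five minutes as planned.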